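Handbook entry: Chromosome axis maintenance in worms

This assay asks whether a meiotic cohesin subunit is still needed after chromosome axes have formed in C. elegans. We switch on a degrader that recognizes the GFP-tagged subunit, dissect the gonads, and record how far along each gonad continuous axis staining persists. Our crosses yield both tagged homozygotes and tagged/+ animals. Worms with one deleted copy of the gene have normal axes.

1. Use degrader-free worms of each tagged genotype as negative controls, because they lose no target protein.
2. Classify induced tagged/+ worms as partial loss. Unlike deletion heterozygotes, they have subunits pulled out of finished axes, which can destabilize the remainder.
3. Measure every shift from the matching degrader-free group, since an induced heterozygous baseline could conceal about half the effect.
4. Check your strain by comparing tagged/+ worms with and without degradation. This precaution comes from fly cohesin, and findings differ between labs, so it may not apply here.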